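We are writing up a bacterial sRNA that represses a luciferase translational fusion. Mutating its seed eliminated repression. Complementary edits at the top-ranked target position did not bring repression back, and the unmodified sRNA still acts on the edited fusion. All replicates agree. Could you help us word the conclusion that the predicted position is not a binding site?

Call it inconclusive for now. A seed can recognize two positions in one transcript. Your unedited position could sustain wild-type repression while denying the mutant a contact it needs.

Repeat the prediction across the leader and first codons, excluding the top hit and using 10–15 bases centered on your mutation. Keep even modest, wobble-containing matches. Make compensatory reporters for each position separately and for all together, and assay them with no sRNA, wild type and mutant. Reversed specificity that requires the combined edits would show that your original position is real.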